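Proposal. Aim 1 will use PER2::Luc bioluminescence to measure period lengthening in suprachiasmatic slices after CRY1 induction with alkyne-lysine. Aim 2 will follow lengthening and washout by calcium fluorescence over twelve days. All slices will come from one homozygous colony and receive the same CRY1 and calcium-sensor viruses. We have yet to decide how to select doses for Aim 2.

Review. I paused at the change of reporter, because one of them is fused to a working protein, and such additions can alter its dealings with partners. PER2::Luc slices respond less to CRY1 than pCry1-Luc slices with native PER2, possibly for this reason, so doses transfer poorly between those lines.

That problem requires the tissue to differ between stages. Yours has the same genotype and viruses throughout, and PER2 keeps its luciferase whichever signal you collect. Any influence of the fusion is already included in Aim 1's curve. Simply choose a dose that gives clear lengthening there, and use that effect size to plan Aim 2.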